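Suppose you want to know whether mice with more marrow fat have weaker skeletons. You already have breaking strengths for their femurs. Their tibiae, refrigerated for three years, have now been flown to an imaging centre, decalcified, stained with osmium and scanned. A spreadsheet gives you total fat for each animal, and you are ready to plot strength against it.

Before plotting, open the cross-sections. Tibiae with this history can split proximally and spill marrow, so fatty bones look lean and your relationship may vanish. Beautiful distal staining offers no reassurance, because that end keeps its fat. Score each cortex blind, looking for a broken wall with lost marrow. Within sex and treatment, compare broken and intact bones region by region, expecting proximal and total deficits only. Then fit your regression using intact bones. Storage and flight remain unproven causes, so judge each specimen by its wall.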